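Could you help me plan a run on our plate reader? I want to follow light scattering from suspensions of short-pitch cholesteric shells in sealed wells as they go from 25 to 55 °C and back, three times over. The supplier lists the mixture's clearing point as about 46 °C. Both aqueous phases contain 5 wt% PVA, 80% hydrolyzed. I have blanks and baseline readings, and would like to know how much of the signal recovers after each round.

Change the stabilizer before filling the plate. Your program makes the shells isotropic, and with 80–89% hydrolyzed PVA they are liable to pop seconds into their first return to the cholesteric state. The reader would report an altered signal without revealing that the shells were gone.

First, find the clearing onset of your own lot on a hot stage. If your question can be answered well below it, lower the peak temperature and keep your recipe.

Second, if you need the crossing, prepare fresh shells with 5 wt% of 99+% hydrolyzed PVA (85–124 kg/mol) in both aqueous phases. It needs roughly 90–95 °C to dissolve. This grade also holds tangential anchoring until clearing, so an anchoring switch will not complicate your heating curve. A 98% grade (13–23 kg/mol) protects shells too, but permits a few focal conic domains where the wall is thin. A longer version of your present polymer is no remedy.

Third, rehearse all three rounds on a drop of suspension between crossed polarizers, slowing to about 0.3 K/min toward clearing. Tally whole shells on either side of each round, and have the camera running ahead of cooling. Bright, separate islands of birefringence warn of rupture, while an even brightening goes with survival. Should the 98% grade fail, move to 99+% before trying other rates.

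Fourth, run the plate and inspect the wells under a microscope afterward. Even intact shells may give a changed signal, because they return with a fan texture of disordered helices that is very slow to relax. Keep an uncleared portion for comparison.

Please do not skip the rehearsal. This advice rests on qualitative observations of a single family of mixtures, and survival over several cycles has not been established. Breakage might also be milder with your liquid crystal or at 1 wt% PVA.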